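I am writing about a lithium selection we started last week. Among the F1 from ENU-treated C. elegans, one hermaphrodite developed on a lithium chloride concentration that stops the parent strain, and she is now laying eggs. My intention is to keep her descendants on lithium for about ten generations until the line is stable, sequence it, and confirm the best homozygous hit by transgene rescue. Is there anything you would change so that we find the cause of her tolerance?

Freeze her first descendants now and save their DNA. She may carry two recessive loss-of-function mutations that protect her as a double heterozygote. Ten generations could fix one that suffices when homozygous and eliminate a partner in an essential gene. You would get a stable, rescuable line and miss half the cause.

1. Sequence that earliest stock, before any backcross, together with the parent.

2. Keep heterozygous and homozygous coding and splice variants, including those at low fractions, in essential genes or missing later.

3. Map, then try RNAi against every remaining candidate in wild type on lithium. Continue past the first hit, and do not exclude genes on negative results.

4. Engineer the leading allele into clean worms and test both zygosities. Nobody knows how common lost partners are, and if one copy reproduces her tolerance, you can stop.

5. If it does not, score plenty of double heterozygotes against each single heterozygote at today's concentration. Even weak survival confined to the double supports an interaction.

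6. Balance any lethal or sterile allele, and confirm it by genotyping whenever you thaw.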